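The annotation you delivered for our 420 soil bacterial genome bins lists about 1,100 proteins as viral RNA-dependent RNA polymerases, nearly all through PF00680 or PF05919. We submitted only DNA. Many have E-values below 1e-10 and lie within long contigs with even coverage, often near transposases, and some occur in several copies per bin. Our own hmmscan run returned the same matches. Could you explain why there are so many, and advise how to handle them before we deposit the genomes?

These are almost certainly bacterial reverse transcriptases (RTs) that our annotation mislabelled, and we're sorry for the error. The alignments behind both profiles have included RTs, distant relatives of viral RdRps, so the matches are reproducible and stricter E-values won't reliably remove them. Multiple copies near transposases suggest mainly group II introns, with some retrons and other retroelements.

Please keep the genes and contigs, and correct the labels before depositing:

- Rescan against all of Pfam with --cut_ga. Most should match RVT_1 (PF00078), often alongside the maturase domain PF08388, though an RdRp profile could still score higher.
- Classify them with myRT, and name them "reverse transcriptase family protein" or, where supported, "group II intron reverse transcriptase/maturase". Remove the inherited RdRp EC numbers and GO terms too.
- Check leftovers with HHpred, using "hypothetical protein" for any that remain unclear.

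We'll also split each source alignment by phylogeny, build separate RdRp and RT profiles, and rescore your proteins. Only those clearly favouring RdRp, with motif and structural support, should keep the viral label.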